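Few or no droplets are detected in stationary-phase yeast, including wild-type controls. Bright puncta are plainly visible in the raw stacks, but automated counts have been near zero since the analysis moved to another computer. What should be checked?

Check the pixel calibration and size filter first. If the new installation reads images in microns rather than pixels, or loses the scale, a minimum size cutoff can reject every droplet.

Run one previously successful wild-type stack, saving each intermediate image, and find where the puncta disappear.

1. If the mask looks right but the count is zero, compare voxel size and filter units with the acquisition metadata. A 0.5 µm droplet covers only about 0.2 µm², so a cutoff of 4, intended as pixels, removes it.
2. If the mask is inverted, match the foreground settings. In Fiji, "Black background" under Binary Options is stored per installation, so set it in the macro.
3. If the mask is empty, check bit depth and intensity scaling. A fixed 16-bit threshold fails after conversion to 8-bit or rescaling from 0 to 1.
4. If the input looks wrong, check channel order and that every z slice loads.
5. If droplets are found but not assigned to cells, inspect the cell masks and check the log for missing plugins or model files.

Failing that, copy over the old Fiji folder or recreate the original software versions. Confirm the fix against hand counts of about 30 cells, then rerun everything analysed since the move, and keep that stack as a test for future installations.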